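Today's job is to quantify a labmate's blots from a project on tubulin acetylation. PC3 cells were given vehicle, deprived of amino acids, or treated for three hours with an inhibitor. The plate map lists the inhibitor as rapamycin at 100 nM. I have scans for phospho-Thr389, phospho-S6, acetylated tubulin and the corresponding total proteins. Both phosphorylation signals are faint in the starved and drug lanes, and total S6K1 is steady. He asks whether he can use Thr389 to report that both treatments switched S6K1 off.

I'll use Thr389 as usual, dividing phospho-Thr389 by total S6K1 and then by the vehicle ratio, with phospho-S6 as confirmation.

I would hesitate with PF-4708671, which blocks catalysis while raising Thr389 phosphorylation and so may deplete the form of S6K1 that supports tubulin acetylation. But these cells got rapamycin. It acts upstream on mTORC1 and lowers Thr389 phosphorylation as starvation does, which the scans bear out. He can report that both treatments inactivated S6K1. I'll quantify acetylation from its own bands against total tubulin.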